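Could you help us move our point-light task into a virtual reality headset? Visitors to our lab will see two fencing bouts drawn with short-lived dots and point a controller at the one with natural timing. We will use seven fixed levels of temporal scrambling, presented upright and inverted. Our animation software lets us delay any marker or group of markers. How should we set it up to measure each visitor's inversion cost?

Give different delays to the joints inside each limb. Delaying limbs as groups yields roughly equal thresholds in both orientations, probably because the fencers still look human.

Show three limbs of three joints per figure. For clip duration S and scrambling level k, draw three offsets between −kS/2 and +kS/2. Reuse them in every limb, reshuffling which joint gets which. Expect the 75 percent correct threshold to roughly double when both bouts are inverted. That estimate rests on limited evidence, so pilot it in your headset alongside grouped delays.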